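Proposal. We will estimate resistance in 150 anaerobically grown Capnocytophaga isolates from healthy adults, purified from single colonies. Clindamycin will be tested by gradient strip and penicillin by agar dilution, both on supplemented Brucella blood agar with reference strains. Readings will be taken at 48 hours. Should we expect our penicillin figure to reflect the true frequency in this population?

Review. Mixed cultures are the common concern, but single-colony purification addresses that.

A prevalence survey depends on its negative calls, and a shortcut that misses positives will depress the total. This one resembles a known example, since gradient strips can read penicillin minimum inhibitory concentrations too low in Capnocytophaga and make resistance seem rare. The mechanism is unknown, but the error requires that the penicillin result come from a strip. Yours comes from agar dilution, the reference method, and the strips concern only clindamycin.

I would therefore expect a sound penicillin estimate, within sampling error. Run the plates as proposed, check the reference strains as usual, and report the fraction with its confidence interval. The penicillin-susceptible results need no second test.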